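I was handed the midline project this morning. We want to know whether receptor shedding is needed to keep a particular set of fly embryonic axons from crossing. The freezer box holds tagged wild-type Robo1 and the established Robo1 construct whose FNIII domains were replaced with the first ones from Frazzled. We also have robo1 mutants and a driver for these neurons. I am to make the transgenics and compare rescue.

Is there any reason to redesign the construct before I start? A domain swap becomes doubtful when it is carried from the receptor it was established in to a relative. Robo3 is the case I remember: with these Frazzled domains, it still gets cut in cultured cells and no longer detectably binds RPTP69d, which helps it accumulate at the surface. That would call for mapping the cut and screening new mutants.

My receptor is Robo1, though, and this is the very design that makes it uncleavable. The trouble with Robo3 does not undermine it, so I will use what is in the box.

I will confirm both plasmids by sequencing, insert them at the same landing site and cross them into the robo1 background with our driver. Mutants carrying the driver alone will provide the baseline. After the usual check for comparable expression on axons, I will score stage-matched embryos blind, recording the fraction of segments with ectopic crossing in each embryo. Poorer rescue by the chimera would support a role for shedding in these neurons.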